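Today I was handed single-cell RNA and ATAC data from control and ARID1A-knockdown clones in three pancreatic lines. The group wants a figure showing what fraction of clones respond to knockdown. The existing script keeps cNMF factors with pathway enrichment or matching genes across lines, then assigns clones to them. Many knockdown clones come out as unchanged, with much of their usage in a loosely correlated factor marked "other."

My fraction depends on "other." If its cells each derepress different genes, I would be counting increased variability as no response. I'll check whether its high-usage cells correlate less with each other, and whether its usage tracks within-clone spread more strongly, than for factors refitted to gene-wise shuffled data. I'll match depth, repeat within knockdowns, and seek support from ATAC entropy. Each line needs its own test, since the genes may differ and the effect may be absent. Where everything agrees, I'll count those clones as heterogeneous responders.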